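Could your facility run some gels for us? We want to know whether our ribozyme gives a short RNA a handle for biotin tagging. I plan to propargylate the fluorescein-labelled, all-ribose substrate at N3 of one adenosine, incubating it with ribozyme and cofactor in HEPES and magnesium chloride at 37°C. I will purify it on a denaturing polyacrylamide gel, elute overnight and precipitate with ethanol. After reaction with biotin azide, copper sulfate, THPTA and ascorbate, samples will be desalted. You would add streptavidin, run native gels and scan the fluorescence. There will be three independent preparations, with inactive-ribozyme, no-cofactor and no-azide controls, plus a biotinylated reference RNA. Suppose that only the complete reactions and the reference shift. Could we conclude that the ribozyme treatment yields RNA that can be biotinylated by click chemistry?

The main chemical question is whether the handle survives your workup. Alkylation at N3 of adenine weakens the glycosidic bond, and in DNA this readily releases the modified base, which would take the alkyne with it. Your substrate is entirely ribose, however, and the 2′ hydroxyl makes that cleavage considerably less favourable. Some loss or ring opening during electrophoresis and overnight elution is possible, but losing the handle would weaken the shift. It would not produce the selective positive result you describe.

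Click conditions that suit sturdier molecules can also damage RNA, because copper and ascorbate generate reactive oxygen species. THPTA limits that damage, and a short substrate offers relatively few places to break. Degradation would mainly give faster bands or smears, so it is a poor explanation for strong retardation that requires active ribozyme, cofactor and azide together.

I also considered whether the fluorescent RNA could shift without carrying biotin itself. A self-modified ribozyme might remain paired with it on a native gel, but your denaturing purification should separate the two beforehand, as well as removing free cofactor. Direct sticking of RNA or fluorescein to streptavidin would appear in the negative controls. Likewise, noncovalent association with biotin azide should occur in the inactive-ribozyme and no-cofactor samples. Leftover biotin azide could occupy streptavidin after incomplete desalting, but that would again suppress the shift rather than create one.

The gel cannot identify the modified nucleotide or establish attachment at N3, and the shifted fraction combines propargylation, handle survival, click efficiency and streptavidin binding. Your proposed conclusion depends on neither the exact position nor a quantitative yield. The reference RNA shows that binding and gel separation are working.

I would go ahead as planned. If only the complete reactions and the reference shift, you can conclude that ribozyme treatment yields RNA that can be biotinylated by click chemistry. I am confident that the risk of a misleading positive with that pattern is low.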